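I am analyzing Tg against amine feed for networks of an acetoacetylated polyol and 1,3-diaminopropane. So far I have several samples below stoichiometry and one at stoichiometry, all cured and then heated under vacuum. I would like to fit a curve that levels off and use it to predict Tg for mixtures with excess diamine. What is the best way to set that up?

A saturating fit would overpredict Tg at high feed. That shape suits longer diamines, but surplus 1,3-diaminopropane bound through one nitrogen probably loops back onto its enamine. The six-membered aminal produced makes no crosslink and outlasts vacuum heating, so Tg crests near stoichiometry and then declines.

Measure that region directly. Add closely spaced samples from 1 to 2.5 amines per acetoacetate and a few well above, and let the curve turn downward. Test for lost crosslinks using rubbery modulus, since nitrogen content can stay near stoichiometric throughout the decline.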